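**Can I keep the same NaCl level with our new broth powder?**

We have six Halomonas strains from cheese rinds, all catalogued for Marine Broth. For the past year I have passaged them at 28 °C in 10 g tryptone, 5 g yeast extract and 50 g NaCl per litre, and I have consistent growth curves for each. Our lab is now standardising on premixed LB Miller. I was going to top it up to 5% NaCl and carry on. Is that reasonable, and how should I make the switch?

**Best answer**

Yes, keep 5%. Matching NaCl causes trouble when the base medium changes, as when a strain goes straight from Marine Broth into LB. Halomonas strains often need more salt in LB, so a matched concentration can fail and give the impression that a marine mineral is missing. For that move, you would start at 8% total NaCl and fall back to 2%.

Your homemade recipe is already LB with extra salt, though. Whatever the catalogue says, you have a year of growth at 5% in the very base you are about to use. Treat this as an ordinary change of supplier.

1. Check the label. LB Miller at 25 g per litre normally provides 10 g tryptone, 5 g yeast extract and 10 g NaCl.
2. Subtract the salt in the powder from your target. You want 50 g and already have 10 g, so add 40 g NaCl per litre. Adding the full 50 g would give you 6%.
3. Dissolve the powder and salt, check that the pH matches your usual broth, bring the volume to one litre and autoclave.
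4. Preculture each strain at 28 °C in the new broth, with your homemade broth alongside as a control.
5. For a routine check of the first batch, start replicate cultures at OD600 0.05, blank each broth separately and read until stationary phase.
6. Compare maximum OD600 and growth rate with your existing curves. The rate is the slope of ln(OD600) against time over at least two hours of exponential growth.
7. Record the recipe as "LB Miller, 5% total NaCl", so that nobody confuses added salt with total salt.

Small differences between lots of tryptone or yeast extract are normal. If the curves fall within your usual variation, carry on with the powder.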